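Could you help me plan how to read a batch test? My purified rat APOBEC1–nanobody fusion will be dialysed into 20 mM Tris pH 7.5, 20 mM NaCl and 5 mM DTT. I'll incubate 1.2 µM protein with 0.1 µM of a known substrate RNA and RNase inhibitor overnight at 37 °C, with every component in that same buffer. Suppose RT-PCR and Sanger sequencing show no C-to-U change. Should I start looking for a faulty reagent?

Blaming a reagent is the usual response, and it can mislead when the reaction is salty or cool. Without cofactors, purified rat APOBEC1 fusions can appear inactive by Sanger sequencing at 75 mM NaCl or 25 °C. That varies between labs, so check it once you have an active batch.

Your reaction, however, is already at 37 °C and 20 mM NaCl, and dialysis leaves no extra storage salt to carry over. Read a blank trace as a real failure, and troubleshoot the protein, the RNA and the primers.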